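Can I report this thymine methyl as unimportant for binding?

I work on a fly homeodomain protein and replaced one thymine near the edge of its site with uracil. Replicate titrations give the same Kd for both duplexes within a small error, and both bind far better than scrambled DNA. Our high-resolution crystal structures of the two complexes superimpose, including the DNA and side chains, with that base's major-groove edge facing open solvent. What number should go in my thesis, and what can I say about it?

Most people would start by calculating RT ln[Kd(U)/Kd(T)], and here that is the right thing to do. Use RT = 0.59 kcal/mol at 25 °C, and carry your replicate error through to the result.

That calculation can mislead when removing the methyl lets the complex rearrange. The protein may then recover the lost energy elsewhere, so an important methyl appears to contribute nothing. If you had only affinities, you would need to compare cytosine with 5-methylcytosine at that position and run DNase I footprints with and without protein before accepting the negative result.

However, you have structures of both complexes, and they superimpose. The DNA and side chains stay in place when the methyl is removed, and the methyl points into solvent, so there is no lost contact to make up for. Your two Kd values describe the same binding arrangement, and you need no extra duplexes.

Report the value with its uncertainty, refer to the structures, and state that this methyl makes no detectable contribution to binding under your conditions.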